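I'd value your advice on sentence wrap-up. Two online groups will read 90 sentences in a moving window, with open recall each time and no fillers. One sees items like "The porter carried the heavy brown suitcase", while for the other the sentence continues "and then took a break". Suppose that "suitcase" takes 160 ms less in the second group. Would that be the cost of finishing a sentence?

Your subtraction assumes that an edit acts only where it is made, yet this edit also enlarges the entire trial. A change of that kind can reset someone's rhythm everywhere, so a local difference may contain a global one.

The continuation moves "suitcase" out of final position, but it also lengthens the sentence. Both should shorten its time, and you would overestimate wrap-up by assigning it the full 160 ms.

In this paradigm, even words that are final in neither version can be read 20–25% faster in longer sentences, with recall required throughout. Readers may allot less time per word on seeing a longer mask, though that is conjecture.

Check "porter" and "carried" first. An advantage there can't come from losing final position, and would point to a general change of pace. To estimate wrap-up itself, rewrite the pairs at equal length, for instance by placing a five-word clause before the core in one version and after it in the other. That shifts the target's position along with its finality, so estimate the position trend from the other, nonfinal words and adjust for it, and randomise readers to versions.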